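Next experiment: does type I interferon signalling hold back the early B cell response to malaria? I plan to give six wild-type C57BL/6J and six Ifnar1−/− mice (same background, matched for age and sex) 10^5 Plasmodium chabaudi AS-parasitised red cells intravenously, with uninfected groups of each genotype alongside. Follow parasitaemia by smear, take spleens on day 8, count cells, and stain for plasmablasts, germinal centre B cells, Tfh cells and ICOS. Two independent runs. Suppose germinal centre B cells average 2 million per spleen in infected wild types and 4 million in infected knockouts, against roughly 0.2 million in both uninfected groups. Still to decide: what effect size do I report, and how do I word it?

Let's put the four means on the board. Wild types go from 0.2 to 2 million germinal centre B cells, a tenfold rise, and knockouts go from 0.2 to 4 million, a twentyfold rise. Comparing infected groups gives us 2.0-fold. Subtracting baselines gives 3.8 over 1.8, or about 2.1-fold, so the choice barely matters.

Now we should ask whether mice that have always lacked the receptor simply start from a different place. Tonic interferon signalling does influence immune cells, but our uninfected groups match. To explain the gap as a carried-over surplus, we would need 2 million extra cells, ten times the whole baseline. A hidden difference in responsiveness remains possible, but these mice have broadly normal lymphocyte development, so it is not the leading explanation. We would only need receptor blockade in wild types to claim specifically that the signal acts during infection.

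Next we ask whether the knockouts just see more antigen. Day 8 is around peak parasitaemia, and our smears let us compare the curves directly. Substantially higher parasitaemia in knockouts would suggest an indirect route, while similar or lower levels would argue against it. Either way, the genotype effect keeps its measured size. Showing frequencies beside counts will also tell us how much comes from a larger spleen.

So we report a twofold increase, about 2 million extra cells per spleen, with a 95% confidence interval for the ratio calculated from individual mice and accounting for run. We can write: "On day 8 of P. chabaudi AS infection, Ifnar1−/− mice had twice as many splenic germinal centre B cells as wild types (4 versus 2 million), with similar numbers in uninfected mice (about 0.2 million), indicating that type I interferon signalling restrains the early germinal centre response." We leave open which cell type receives that signal.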